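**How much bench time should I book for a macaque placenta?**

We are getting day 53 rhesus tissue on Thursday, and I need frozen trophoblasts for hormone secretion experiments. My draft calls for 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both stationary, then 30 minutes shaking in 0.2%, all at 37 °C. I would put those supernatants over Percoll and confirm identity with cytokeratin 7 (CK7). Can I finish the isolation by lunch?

**Best answer:** Book the afternoon too. Your three supernatants are the ones I would leave out of the freezer, as they tend to contain few cells and those thaw badly. The plentiful, sturdy trophoblasts can come afterward.

Repeat your shaking step another five times. Let the pieces settle each time, draw off the liquid and add serum to 10%. Pellet and pool those five harvests, strain through gauze and nylon, and spin for 20 minutes over 30%/65% Percoll. Wash the interface cells and freeze them in 10% DMSO.

You might expect a flood of fibroblasts, but they can remain scarce once cells have been through the gradient and plated. The bigger impurity is CK7/vimentin double-positive cells, perhaps half of the early material. Plate some of each pool, co-stain at 24 hours, and look for at least 90% using 100 × (CK7-positive − double-positive) / total nuclei.

This split has not been widely validated. On your first run, test each round's purity, yield, attachment and thaw recovery before committing to a pool.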